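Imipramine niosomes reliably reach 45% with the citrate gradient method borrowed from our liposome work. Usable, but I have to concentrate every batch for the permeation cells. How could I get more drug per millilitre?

Make the vesicles more concentrated from the start. Hydrate with two to three times as much surfactant and cholesterol per millilitre, and scale the imipramine to match. You should keep roughly 45% entrapment until viscosity makes sizing awkward. Adding drug alone may just exhaust the gradient.

If you clean up on gravity columns, switch to spin desalting columns, which barely dilute the sample.

To improve the percentage too, use 300 mM citrate at pH 4 inside and check that the outside is still pH 7.5 after adding drug. Then compare room temperature, 37 °C and your usual temperature at 10 and 30 minutes, since liposome loading temperatures can make niosomes leak. Tris at pH 8.5 outside may also help by leaving more imipramine uncharged, but check for precipitation in a vesicle-free tube.

If you still need centrifugal ultrafiltration, do it just before the permeation run and recheck free drug afterwards.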